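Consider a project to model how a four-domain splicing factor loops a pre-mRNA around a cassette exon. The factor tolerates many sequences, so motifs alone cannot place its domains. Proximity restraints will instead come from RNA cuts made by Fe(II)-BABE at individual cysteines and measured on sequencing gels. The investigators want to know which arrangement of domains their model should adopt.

A model inherits the uncertainty of its restraints. Cuts that barely exceed background may leave several arrangements possible, so the reaction condition should be chosen before modeling begins. Defaulting to purified components skips that choice. PTB gives discrete, specific cuts on FAS pre-mRNA in dilute HeLa nuclear extract, reportedly with improved contrast. That improvement is thinly documented and cannot be assumed for another factor.

Probe the complex both in buffer and with 9% nuclear extract, 1 mM ATP and 20 mM creatine phosphate added. Use equal RNA and conjugate concentrations, and pair each condition with a mock-conjugated, cysteine-free reaction of the same composition. After normalization to invariant bands, express every band relative to that control. By convention, a ratio of at least 2 is strong. Ratios of 1.2–2 are weak and require replication.

Accept restraints from active variants whose cuts diminish when the domain or its site is mutated. An absent cut does not exclude binding. Build the model from the extract data if validated cuts are reproducibly clearer there, and otherwise from the purified data.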